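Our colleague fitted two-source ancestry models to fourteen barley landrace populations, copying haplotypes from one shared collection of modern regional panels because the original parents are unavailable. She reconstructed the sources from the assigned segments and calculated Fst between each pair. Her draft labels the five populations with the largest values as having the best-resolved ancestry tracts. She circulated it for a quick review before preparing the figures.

The labels need more support. Source Fst may barely track accuracy, because even distant sources blur together when each donor panel is equally related to both. She should calculate each panel's Fst to the two sources, square the difference, divide by the mean of those two values, and average over panels. Ranking by this contrast, Rst, is more informative, although it is a modest indicator with no established cutoff. Low-ranking fits deserve suspicion even when they look confident. Validation is limited, so she should check accuracy on simulated mixtures whose true parents are excluded from the donors.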